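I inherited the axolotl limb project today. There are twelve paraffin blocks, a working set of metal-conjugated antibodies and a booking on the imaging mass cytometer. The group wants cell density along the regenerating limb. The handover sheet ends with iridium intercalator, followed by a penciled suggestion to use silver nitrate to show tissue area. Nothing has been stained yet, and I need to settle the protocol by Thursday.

Density needs a count and an area. Silver would give me the area but endanger the count, because it can form mixed flakes with the iridium stain at as little as 10 µM. I could end up counting those as nuclei even if I never opened the silver image. I don't know how severe it would be, as the effect hasn't been quantified, but I can get area elsewhere. I'm crossing it out.

After antibodies, I'll wash twice with Tris-buffered saline, intercalate for ten minutes, wash for five, dip in doubly distilled water and dry overnight on the bench.

For area, I need cytoplasmic, membrane and matrix markers spanning epidermis, blastema and stump. I'll rescale each good channel linearly so that its 0.5th percentile becomes zero and its 99.5th becomes one, clip anything outside, and average. That composite plus iridium goes into segmentation.

On the first slide, I'll confirm that iridium objects also carry histone H3. If anyone still wants silver, spare sections stained with each metal and with both must first show no flakes and unchanged nuclei.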